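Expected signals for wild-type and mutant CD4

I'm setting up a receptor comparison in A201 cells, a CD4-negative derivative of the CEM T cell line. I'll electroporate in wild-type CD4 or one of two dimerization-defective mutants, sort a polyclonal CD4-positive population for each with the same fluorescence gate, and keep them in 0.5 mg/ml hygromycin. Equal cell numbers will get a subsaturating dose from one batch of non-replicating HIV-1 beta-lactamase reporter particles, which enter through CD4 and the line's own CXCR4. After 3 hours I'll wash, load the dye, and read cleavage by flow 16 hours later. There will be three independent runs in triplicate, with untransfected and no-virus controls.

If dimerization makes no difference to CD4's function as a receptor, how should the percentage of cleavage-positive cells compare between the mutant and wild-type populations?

The percentages should be about the same for both mutants and wild type, within run-to-run variation, and well above the untransfected and no-virus controls.

Cleavage reports fusion, and the populations have similar surface CD4 from the shared gate and receive the same subsaturating dose. Separate sorting and selection could matter if they left different amounts of CXCR4, which is a real risk with single clones. Here, each pool averages many cells from one parental line, and neither the CD4 gate nor hygromycin selects for CXCR4, so a substantial difference is unlikely. With receptor and coreceptor comparable, equally functional CD4 variants should give mutant-to-wild-type ratios close to one.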